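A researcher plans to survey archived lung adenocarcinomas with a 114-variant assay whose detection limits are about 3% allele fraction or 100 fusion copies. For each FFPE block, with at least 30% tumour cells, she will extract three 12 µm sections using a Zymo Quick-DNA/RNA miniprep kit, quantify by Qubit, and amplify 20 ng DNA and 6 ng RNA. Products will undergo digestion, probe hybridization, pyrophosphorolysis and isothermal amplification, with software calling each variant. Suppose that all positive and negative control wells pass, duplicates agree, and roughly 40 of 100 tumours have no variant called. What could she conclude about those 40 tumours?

The extraction reagents deserve a look, because guanidinium denatures enzymes and ethanol inhibits polymerases, and neither Qubit nor separate control wells would reveal them in a sample. However, column washing and a drying spin normally leave only traces, which are diluted into PCR and again downstream. At 30% tumour cells, a clonal heterozygous variant should sit at roughly 15% allele fraction, five times the detection limit. Mild inhibition affects both alleles alike, so hiding that variant would take near failure of the reaction, which is unlikely across dozens of extracts.

Formalin also fragments and crosslinks nucleic acid, so Qubit overstates usable template. Assuming the usual dewaxing and crosslink reversal, 20 ng represents roughly 6,000 genome copies, and even 10% amplifiability leaves about 90 mutant copies. RNA has less predictable headroom, so an occasional fusion could be missed in a badly preserved block. Since fusions occur in only a small minority of these tumours, that could move a few cases at most. Nor does 40% negative suggest failure, as many lung adenocarcinomas are driven by changes outside a targeted panel.

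She can conclude that those 40 tumours have none of the 114 variants detectable at about 3% allele fraction or 100 fusion copies in the sampled tissue, and most will truly lack them as clonal changes. She should report them as panel-negative, with somewhat less certainty for fusions in old blocks. They may still carry unlisted mutations, other fusion partners, amplifications or small subclones, which broader DNA and RNA sequencing could identify.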